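A polymer sits in a flask of sewage sludge for four weeks, and dissolved carbon steadily disappears. The standard test calls all of that biodegradation. But carbon can leave without being eaten, probably as fragments clinging to sludge or glass.

Now picture a cell carrying a fluorescent voltage sensor. Only the surface reports voltage, yet internal compartments also glow, probably because they're acidic, and skew the whole-cell measurement. In both cases, several sources supply a number and one gets all the credit.

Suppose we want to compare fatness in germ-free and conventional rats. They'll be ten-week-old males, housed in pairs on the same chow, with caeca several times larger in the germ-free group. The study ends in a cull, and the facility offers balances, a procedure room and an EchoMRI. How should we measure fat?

A scan would take in the whole rat, so gut contents could pad its fat figure as stuck carbon pads biodegradation. We might miss real leanness in the germ-free group.

In mice, EchoMRI does score the enlarged caecum variably as fat. Correcting body weight doesn't help. And although a microscopist can exclude unwanted pixels, cutting out the caecum and rescanning raises conventional mice's readings.

For rats this is a suspicion, so rely on dissected depots and test the scanner alongside. One person removes the caecum. Another, blinded, weighs interscapular brown, inguinal and visceral fat within set boundaries. Plot live scanned fat against summed depots. Interference should show as higher or more scattered germ-free readings at equal depot mass.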